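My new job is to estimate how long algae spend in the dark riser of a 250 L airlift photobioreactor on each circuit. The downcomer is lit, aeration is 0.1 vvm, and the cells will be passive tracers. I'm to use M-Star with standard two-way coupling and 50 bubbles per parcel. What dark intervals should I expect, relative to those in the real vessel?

The answer is a travel time, and the motion comes entirely from objects that the model lumps together. Lumping needs a rule for how hard each lump pushes. If that rule grows more slowly than the membership, the inventory stays correct while the propulsion shrinks.

Here the algae ride on liquid moved by bubble parcels, and M-Star has defaulted to a square-root rule. Only about a seventh of the bubbles' force reaches the liquid, which roughly halves circulation in a pilot airlift. I'd therefore expect dark intervals about twice those from individual tracking, and probably well above the real ones. We might shorten a perfectly good riser on that evidence. Matching our oxygen-stripping data wouldn't reassure me, because kLa hardly moves under this error.

Before releasing any tracers, I'll inspect the third-law coupling exponent and make it 1, so that fifty bubbles push like fifty. That should recover the individual-bubble velocities at our size, though it can destabilise a production-scale model. I'll confirm velocity and holdup against a run with one bubble per parcel, then compare both with measurements in the vessel before quoting a dark interval.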